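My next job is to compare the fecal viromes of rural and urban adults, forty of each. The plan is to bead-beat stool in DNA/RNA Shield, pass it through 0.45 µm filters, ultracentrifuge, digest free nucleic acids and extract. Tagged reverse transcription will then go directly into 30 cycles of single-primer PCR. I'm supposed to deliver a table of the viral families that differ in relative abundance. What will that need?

The table depends on read shares reflecting the extracts, so I need to test that first. It's tempting to feel safe because this is SISPA, with none of the phi29 polymerase that makes multiple displacement amplification (MDA) favor small ssDNA circles. But stool prepared this way can be roughly nine-tenths Microviridae by reads under either method. Hardly any donors have been run both ways, and what holds in one lab doesn't always hold in another, so I need numbers from our bench.

Adding second-strand synthesis wouldn't help much, as it leaves the mix of genome types broadly unchanged. Nor would a matching MDA profile reassure me. Perhaps SISPA prefers ssDNA as well. Perhaps our processing strips out larger dsDNA phages, or these people simply carry many Microviridae. I need a measurement taken before amplification.

1. I'll hold back unamplified extract from everyone, since I can't recover it later.
2. I'll split a few rural and a few urban extracts between SISPA and MDA.
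3. From their assemblies, I'll choose a Microviridae phage and a dsDNA phage present in each pilot sample.
4. I'll design several short qPCR amplicons for each genome, because SISPA's patchy coverage could make a single site misleading.
5. I'll divide Microviridae copies by dsDNA phage copies in the extract and in both products, then see whether the ratio goes up.

If it goes up with neither method, I'll examine our enrichment and donors to understand any dominance. If it goes up only with MDA, I'll stay with SISPA to lessen the skew, though abundance claims will still need unamplified support. If it goes up with both, the amplified libraries will serve for genome recovery only.

Unamplified libraries are an option where DNA allows, but they can underrepresent ssDNA. I'll run the pilot before the full cohort and budget for qPCR on the reserved extracts.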